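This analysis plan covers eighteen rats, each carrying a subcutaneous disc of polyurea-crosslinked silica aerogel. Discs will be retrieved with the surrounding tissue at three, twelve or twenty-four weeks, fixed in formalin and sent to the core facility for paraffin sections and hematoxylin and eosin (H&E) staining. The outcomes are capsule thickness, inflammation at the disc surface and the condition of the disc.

**1. Specify egg albumin-coated glass slides on the work order.** The discs withstand processing and microtomy, but their sections readily lift from Superfrost, silane and poly-L-lysine slides early in staining. Routine mounting is likely to leave a disc-shaped hole resembling resorption or a cyst. Surface cells may leave with the disc, causing inflammation to be underestimated. Albumin can keep the material in place through H&E and coverslipping. Polymethylmethacrylate embedding with plastic slides also retains it, but will not be used because the plastic's refractive index impairs light microscopy.

**2. Document retrieval.** The presence, dimensions and condition of each disc will be logged so that preparation losses can be recognized.

**3. Cut reserves.** Extra 5 µm sections will be taken, since the hard disc may need several attempts to yield an even slice.

**4. Verify retention.** Support for albumin is limited, so one tissue section and one section of unimplanted aerogel will be stained ahead of the batch. Both will be examined before dewaxing and after coverslipping. Material already absent at the first examination suggests a cutting or transfer problem. Material lost afterward indicates failed adhesion.

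**5. Handle gaps consistently.** Affected blocks will be recut onto albumin. Where recutting is impossible, surrounding tissue will be scored, and the implant area and any disrupted interface will be entered as not assessable. A gap alone will never count as degradation.

**6. Brief the scorer.** The scorer will be told the coating and given the unimplanted control, because the aerogel takes up some stain by itself. Striations, dark patches and unfocused areas will be judged against that control. Tissue contact will not be reported as pore ingrowth, since nanometer-scale pores are below the resolution of light microscopy.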